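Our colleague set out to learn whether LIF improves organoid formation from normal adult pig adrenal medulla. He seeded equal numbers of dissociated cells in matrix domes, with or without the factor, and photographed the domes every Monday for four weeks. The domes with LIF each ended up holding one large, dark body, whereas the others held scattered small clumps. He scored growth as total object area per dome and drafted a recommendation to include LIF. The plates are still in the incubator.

The recommendation should wait until he has looked beyond the domes. Adult human pheochromocytoma cells grown this way can migrate out and form organoids on the surrounding floor after about a fortnight, while those inside form a network that shrinks into a dense cluster. If pig cells behave similarly, his score could reflect contraction or retention in the gel, and either medium might have produced more organoids. The human observations are sparse, and only his own wells can show whether they carry over.

He should scan both groups from wall to wall at 4×, through the full dome height, and repeat weekly. His earlier pictures may show whether the dark bodies began as webs. With one size cutoff, he should record outside organoids, organoid-like structures inside, and dense clusters, then compare organoids per viable cell seeded without the clusters.

Previous feeds may have removed loose organoids, so a repeat with baseline scans, gentle hand pipetting and inspection of spent medium would be more reliable. When collecting, he should save the medium and floor rinse before dissolving the gel, and tube the dark bodies separately.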